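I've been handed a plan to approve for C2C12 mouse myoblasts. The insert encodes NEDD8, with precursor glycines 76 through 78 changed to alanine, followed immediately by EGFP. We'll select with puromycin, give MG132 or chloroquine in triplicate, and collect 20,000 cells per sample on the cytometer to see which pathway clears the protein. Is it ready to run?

The obvious worry is that proteases will clip NEDD8 off, but the three alanines prevent most of that.

I'm less comfortable that two domains meet with no slack, while our whole measurement requires one of them to function. A fusion can be full length and still have a disabled tag, and an instrument that sees only working tags will overlook most of it.

NEDD8 directly ahead of EGFP is such a case in mammalian cells. It's nearly dark, probably because EGFP folds or matures badly. MG132 would look feeble, chloroquine might seem to do nothing, and we'd write off autophagy without having tested it.

I'll send the plan back for an eight-residue spacer, which brings back the fluorescence without sacrificing fast turnover. Since that's established in only one mouse line, I want a calibration in our myoblasts. We'll block ubiquitin E1 with 10 µM MLN7243 for three hours and take matched samples for flow and an unsaturated GFP blot. Fluorescence gained per unit of band gained should approach that of a known fluorescent, destabilized GFP run alongside. If it's severalfold lower, we'll change the spacer. Once it passes, we can run the triplicates, saving lysate to check any flat chloroquine result.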